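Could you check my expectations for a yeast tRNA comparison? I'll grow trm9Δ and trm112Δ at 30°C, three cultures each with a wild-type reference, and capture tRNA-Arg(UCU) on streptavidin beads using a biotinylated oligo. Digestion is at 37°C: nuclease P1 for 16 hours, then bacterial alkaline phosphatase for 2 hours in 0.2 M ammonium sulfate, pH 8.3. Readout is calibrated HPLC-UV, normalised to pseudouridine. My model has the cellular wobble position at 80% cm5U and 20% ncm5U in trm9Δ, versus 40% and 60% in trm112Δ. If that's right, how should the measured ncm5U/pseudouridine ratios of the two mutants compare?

The detail that catches my eye is the ammonium sulfate at pH 8.3. It supplies free ammonia, roughly tens of millimolar, and ncm5U is simply the amide of cm5U. If the digest converted one into the other, both mutants would gain ncm5U, trm9Δ would gain more, and their difference would shrink.

For that to happen, though, the carboxyl group would need to be activated. At this pH, cm5U is almost entirely a carboxylate anion, which is a very poor electrophile with no usable leaving group. Turning it into an amide takes a coupling reagent, an activating enzyme or strong heating with removal of water. Neither nuclease P1 nor the phosphatase provides that activation, so conversion over two hours in water at 37°C will be negligible. An ester such as mcm5U is more open to attack by ammonia, but that is the wild-type nucleoside, and both mutants lack the Trm9-Trm112 activity needed to make it.

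The measured ncm5U should therefore reflect what was in the cells. You are purifying the same tRNA from both strains, and neither deletion is expected to change its pseudouridine content, so that denominator corrects for recovery and cancels in the comparison.

If your model is right, **the ncm5U/pseudouridine ratio should be about three times as high in trm112Δ as in trm9Δ**, corresponding to 0.6 versus 0.2 ncm5U per tRNA. The cm5U/pseudouridine ratio should be about half as high in trm112Δ.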